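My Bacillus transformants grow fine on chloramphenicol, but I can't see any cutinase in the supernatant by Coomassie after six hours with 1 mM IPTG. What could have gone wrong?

Most likely there is too little cutinase to see, since a few mg/L is easily missed in unconcentrated supernatant. Assay the medium and lysed cells with p-nitrophenyl butyrate at 405 nm, using an empty-vector control because Bacillus has its own esterases. Then work through these causes.

1. The yield is low. If the medium is active, precipitate 1 mL with 10% TCA, wash with acetone and load it all. Try 2xYT at 30 °C for 24 hours.
2. Proteases are destroying it. Suspect this in 168, especially if activity peaks and falls. Harvest earlier or use KO7, with WB800N as a second choice.
3. The clones lack intact, free plasmid. If both fractions are negative, miniprep several with lysozyme and compare uncut and digested DNA with the original plasmid. Rescue into E. coli and sequence the promoter and signal peptide junction. Plate the untransformed host too, because the original WB800 is already chloramphenicol resistant. WB800N is sensitive, but both carry chromosomal bla, ColE1 and cat sequences where shuttle vectors can integrate, so resistance and PCR don't prove free plasmid. Pick a verified clone or move to KO7.
4. Secretion is stalling. Activity or a tagged precursor mainly in the cells points here. Try 0.1 mM IPTG and several signal peptides, as cutinase secretion depends strongly on that choice.

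If verified clones still give nothing, check codon usage, then consider E. coli for a bacterial cutinase or Pichia for a fungal one.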